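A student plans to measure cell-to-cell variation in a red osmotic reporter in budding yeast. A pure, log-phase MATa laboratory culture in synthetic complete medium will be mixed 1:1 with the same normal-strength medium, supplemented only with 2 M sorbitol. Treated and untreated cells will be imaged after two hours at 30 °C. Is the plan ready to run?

Diluting the nutrients is the obvious concern, but the stock is made in normal-strength medium.

The plan does involve reading fluorescence after a long, strong stimulus. If such a stimulus exceeds what cells tolerate, their injuries can be mistaken for a response. In yeast this happens when 1 M sorbitol accompanies 10 µM alpha factor: for unknown reasons, about a third die within two hours, and dead cells can mimic a red reporter. About 6% die with pheromone in 0.75 M KCl, which is why that salt and a viability count are preferred for the combination.

That hazard requires pheromone, however. Sorbitol is the only supplement here, and a pure MATa culture supplies no alpha factor. Sorbitol alone is normally well tolerated, so the plan is ready. Mix equal volumes to reach 1 M, incubate for two hours and image as intended, keeping sorbitol as the osmolyte.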